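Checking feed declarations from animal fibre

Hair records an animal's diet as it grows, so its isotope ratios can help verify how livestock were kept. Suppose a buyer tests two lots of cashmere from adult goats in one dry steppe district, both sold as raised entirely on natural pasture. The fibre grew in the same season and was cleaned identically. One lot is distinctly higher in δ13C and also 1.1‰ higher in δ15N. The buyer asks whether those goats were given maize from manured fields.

Rejecting the lot on these values could penalise an honest herder. Wild C4 herbs raise δ13C as maize does, and they can raise δ15N as well. The analyst must therefore work out what pasture alone would produce.

1. Obtain D, the δ15N of wild C4 forage minus that of C3 forage. Collect both at the same unmanured locations to hold climate constant, and weight each species by how much goats are likely to eat. This choice matters greatly, since an annual grass may be enriched by about 1‰ and a nitrogen-rich forb by about 5‰. For range resembling semi-arid northern China, 2.3‰ serves provisionally. Also test 1–5‰, zero and negative values.

2. Convert each lot's δ13C to a C4 fraction, f, after allowing for the carbon shift between diet and hair. Where the nitrogen concentrations of C4 and C3 forage, N4 and N3, differ, substitute f × N4 / (f × N4 + (1 − f) × N3).

3. Predict the pasture effect as D × (f2 − f1). Fractions of 0.10 and 0.45 would give 2.3 × 0.35, or about 0.8‰. The trophic step is shared by comparable goats and drops out.

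4. Take the prediction away from the measured difference, which here leaves about 0.3‰. Build an interval by repeating the calculation with plausible draws of D, both fractions and both lot means. Allow for wide scatter among plants, even of one species.

5. Interpret what is left. When the interval includes zero, natural pasture is an adequate explanation, though maize has not been disproved. A clear excess could reflect manured feed, but also dry range, grazing on dung-rich ground or physiological differences.

The offset is not universal, and the evidence for it is thin and sometimes conflicting. Pasture dominated by perennial C4 grasses requires a separate baseline. Before ruling on a declaration, check D from the slope of δ15N against C4 fraction in local wild herbivores, and measure the suspected feed.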